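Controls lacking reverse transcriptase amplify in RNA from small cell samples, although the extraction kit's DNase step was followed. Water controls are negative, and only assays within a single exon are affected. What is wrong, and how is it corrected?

The cause is almost certainly residual genomic DNA. A kit's DNase step can be incomplete, whether on the column or after elution, and single-exon assays amplify DNA and cDNA alike, whereas intron-spanning assays miss it. Clean water controls argue against contaminated PCR reagents.

First compare Cq values with and without reverse transcriptase. A gap of five cycles means DNA contributes about 3% of the signal, and seven means under 1%, so larger gaps usually need no action.

For smaller gaps, digest the eluted RNA again in solution. With small samples, the best option is a heat-labile, double-strand-specific DNase just before reverse transcription, typically for 2 to 5 minutes at 37 °C, because no cleanup is needed. Alternatively, use TURBO DNase for 20 to 30 minutes at 37 °C, followed by its inactivation reagent, accepting some loss of volume. Avoid heating ordinary DNase I reactions without EDTA, since magnesium promotes RNA breakdown. Some DNA can survive even a second digest, so test a few samples first, confirming that the controls move later while the cDNA signal from an intron-spanning assay holds, then treat all samples alike.

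If the signal persists, run an extraction blank and an intergenic assay, ideally for a multicopy repeat, which detects DNA that single-copy assays miss. A positive intergenic assay in the RNA alone confirms remaining DNA, while a positive blank indicates contamination during extraction and calls for fresh reagents. For future extractions, try a kit with a DNA-binding column, such as RNeasy Plus Micro, which at low input can leave less DNA than a bundled DNase. That may not hold for every kit or cell type, so check at your own input, accepting a weak repeat signal if the gene controls are clean. Where the gene allows, the lasting fix is to redesign across an exon junction, checking for processed pseudogenes.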